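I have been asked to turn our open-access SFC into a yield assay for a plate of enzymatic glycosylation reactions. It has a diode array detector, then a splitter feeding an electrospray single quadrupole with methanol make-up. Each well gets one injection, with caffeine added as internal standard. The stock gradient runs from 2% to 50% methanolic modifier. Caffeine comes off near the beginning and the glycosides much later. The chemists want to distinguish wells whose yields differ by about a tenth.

Every yield will be divided by the caffeine area, so that peak needs my attention first. It reaches the source in mostly CO2, where the spray can pulse even with make-up flowing. Its area could jump from well to well while its retention time looks perfect. Independent errors combine as RSD(ratio) ≈ √(RSD(product)² + RSD(standard)²), where RSD is relative standard deviation. If caffeine scattered by 15%, it would bury the differences the chemists care about.

I should therefore let the products set the starting composition, even though caffeine will lose retention.

1. I will scout a pooled reaction mixture up to 50% modifier. A hybrid-silica diol column at 40 °C, with 20 mM ammonium formate in methanol, is a reasonable first choice.
2. I will read off the modifier level at which the first glycoside elutes, correcting for the gradient delay.
3. I will begin a few points below that. If it needs 19%, I will try 15%, which saves time on every well too.
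4. I will inject spiked reaction blank about six times at each of the two starts, then compare RSDs for raw caffeine area, product areas and ratios. The diode array helps here, because early peaks that scatter in MS but hold steady in UV point to the spray.
5. I will check that the first products are still resolved and that caffeine clears the solvent front. If it does not, or if dividing by it worsens precision, I will use a standard that elutes among the glycosides, isotope-labelled if the wells could contain that compound.

Support for raising the start is preliminary and comes from one instrument. Our splitter may behave differently, so the replicates come before the plate. If any products separate only at low modifier, I cannot raise the start for them, and a UV-only assay would not need the change.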